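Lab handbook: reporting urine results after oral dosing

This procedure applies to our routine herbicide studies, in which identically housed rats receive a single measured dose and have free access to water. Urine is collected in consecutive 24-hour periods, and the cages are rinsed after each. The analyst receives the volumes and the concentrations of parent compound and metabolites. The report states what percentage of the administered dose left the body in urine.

1. Confirm the endpoint. When the goal is a marker that correlates with dose, multiplying by volume can add more noise than it removes in uniformly housed rats. This report asks for a fraction excreted, which requires amounts regardless of fit.
2. Multiply each molar concentration by its sample volume, because moles allow parent and metabolites to be combined.
3. Sum parent equivalents across periods, listing rinses separately, so that residue on the cage is accounted for.
4. Divide by moles administered and multiply by 100 to obtain the percentage.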